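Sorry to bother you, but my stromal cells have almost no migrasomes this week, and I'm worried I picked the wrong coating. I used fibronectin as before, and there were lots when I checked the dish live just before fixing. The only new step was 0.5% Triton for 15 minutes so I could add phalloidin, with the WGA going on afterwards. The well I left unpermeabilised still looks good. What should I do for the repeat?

Your coating is fine. The Triton almost certainly stripped the migrasomes, since they were there live and survived in the unpermeabilised well. For the repeat, I'd do this:

1. Fix in warm, methanol-free 4% paraformaldehyde for 15 minutes, then rinse gently with PBS.
2. Stain with your usual WGA before any detergent, and wash.
3. Skip the Triton and add phalloidin for 45 to 60 minutes, as enough often enters fixed cells.
4. In a spare well, try 0.05% saponin for 5 minutes before phalloidin, in case actin staining is otherwise weak. Keep a WGA-only well for comparison.

Pipette down the wall and never let the wells dry. If saponin also strips them, image the migrasomes first, then permeabilise and revisit those positions for actin. This week's good well is still usable.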